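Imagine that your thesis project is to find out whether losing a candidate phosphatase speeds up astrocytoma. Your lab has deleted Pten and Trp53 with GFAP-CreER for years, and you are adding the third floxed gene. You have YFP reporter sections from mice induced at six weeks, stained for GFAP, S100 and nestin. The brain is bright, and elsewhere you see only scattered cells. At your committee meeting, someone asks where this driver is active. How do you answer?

You can't answer fully yet, because you chose stains for the cells you expected. None of them identifies endothelium, so a yellow cell on a vessel gets written off as an astrocyte endfoot or a Schwann cell.

And GFAP-CreER can recombine in a small share of skin endothelial cells. Take Pten and Trp53 away, and you see no vascular lesions in the skin. Take Ptpn12 away too, and almost every mouse can get angiosarcoma. So neither sparse labeling nor years of experience with the old cross clears your new one.

Start by inducing reporter mice exactly as you will induce the study animals, and keep some uninduced. Collect the brain and the other organs, including the mediastinum and skin from the head, extremities and perianal region, where these tumors tend to form. Section them even if they look dark.

Now comes the step that matters most. Add CD31 to every panel, doing skin first, and search from the vessel to the reporter. Find a CD31-positive vessel, and only then ask whether its lining contains YFP. Use confocal stacks and nuclear ERG to exclude adjacent glia and pericytes, and PROX1 to recognize lymphatics.

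For each site, divide double-positive cells by all endothelial cells counted. If you find none in N, your 95% upper bound is about three over N. Excluding one in a thousand therefore takes three thousand cells, from different sections and mice because labeling clusters.

If you find labeling, stain CD31 with Cre to see whether the driver is currently expressed, and watch your aging mice for dark skin lesions. Should a tumor appear, malignant histology with CD31 but no PROX1 supports angiosarcoma. Confirm the recombined alleles by PCR, and test its origin with an endothelial driver such as Tie2-CreER.

Remember that this knowledge comes from one line, mainly on FVB. Measure your own line at your own induction age, and read labeling as a risk whose outcome depends on the genes.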